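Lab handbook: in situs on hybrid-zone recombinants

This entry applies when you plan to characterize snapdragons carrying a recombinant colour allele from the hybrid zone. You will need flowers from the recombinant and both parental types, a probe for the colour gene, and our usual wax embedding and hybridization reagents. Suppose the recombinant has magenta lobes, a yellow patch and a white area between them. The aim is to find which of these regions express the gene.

The step that matters most is imaging before dewaxing. Snapdragon's magenta and yellow pigments dissolve in water, but they can still be seen in wax sections and can then be lost as the slides are dewaxed and processed. This rests on little evidence, but looking costs only one imaging session.

1. Photograph each fresh flower. This records the overall pattern of its genotype, although it shows a curved surface and your signal will lie in a thin slice.

2. Fix and embed as usual, then cut sections that cross the magenta, white and yellow regions. This lets you compare regions within a single section.

3. Examine the slides with the wax still on, and photograph whatever colour is present. These are the very cells you will probe, and the picture cannot be taken after the colour has gone. Do not skip this on the assumption that dehydration removed everything.

4. Name each image by plant, slide and position in the ribbon. You will need to find that section again when the signal has developed.

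5. If you intend to rely on an exact colour boundary, check it on a spare flower first. Weakly pigmented tissue could have lost its colour before reaching the wax, so a blank area need not have been white in life. Split the flower along its midline, hand-section one half fresh, and take the other through our protocol to wax sections. Without dewaxing, compare where colour begins and ends at mirror-image positions. Include the faint areas, and allow for shrinkage and section thickness.

6. Dewax, hybridize and develop in the normal way. The imaging requires no change to these procedures.

7. Relocate each photographed section and image its signal. Describe expression in the recombinant and parental plants from these pairs of pictures, taking the earlier one as your guide to where pigment lay.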